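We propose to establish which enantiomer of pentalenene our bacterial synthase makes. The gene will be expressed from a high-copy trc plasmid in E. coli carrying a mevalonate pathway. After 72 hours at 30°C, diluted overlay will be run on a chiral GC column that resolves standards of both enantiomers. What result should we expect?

This design pairs a generous precursor supply with a terminal enzyme that may be in short supply. Such pairings lose output, as the intermediate collects and can restrain its own production. With trc, the synthase may well limit titre, probably aided by FPP inhibiting mevalonate kinase, and a preparative project would do better with T7.

That loss matters only when the answer depends on quantity. Handedness is set by how the active site folds FPP, however many enzyme molecules the cell contains, and even a third of the attainable titre is ample for GC.

Expect one enantiomer to dominate. Proceed with the trc construct, and assign the peak by co-injection with each standard.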